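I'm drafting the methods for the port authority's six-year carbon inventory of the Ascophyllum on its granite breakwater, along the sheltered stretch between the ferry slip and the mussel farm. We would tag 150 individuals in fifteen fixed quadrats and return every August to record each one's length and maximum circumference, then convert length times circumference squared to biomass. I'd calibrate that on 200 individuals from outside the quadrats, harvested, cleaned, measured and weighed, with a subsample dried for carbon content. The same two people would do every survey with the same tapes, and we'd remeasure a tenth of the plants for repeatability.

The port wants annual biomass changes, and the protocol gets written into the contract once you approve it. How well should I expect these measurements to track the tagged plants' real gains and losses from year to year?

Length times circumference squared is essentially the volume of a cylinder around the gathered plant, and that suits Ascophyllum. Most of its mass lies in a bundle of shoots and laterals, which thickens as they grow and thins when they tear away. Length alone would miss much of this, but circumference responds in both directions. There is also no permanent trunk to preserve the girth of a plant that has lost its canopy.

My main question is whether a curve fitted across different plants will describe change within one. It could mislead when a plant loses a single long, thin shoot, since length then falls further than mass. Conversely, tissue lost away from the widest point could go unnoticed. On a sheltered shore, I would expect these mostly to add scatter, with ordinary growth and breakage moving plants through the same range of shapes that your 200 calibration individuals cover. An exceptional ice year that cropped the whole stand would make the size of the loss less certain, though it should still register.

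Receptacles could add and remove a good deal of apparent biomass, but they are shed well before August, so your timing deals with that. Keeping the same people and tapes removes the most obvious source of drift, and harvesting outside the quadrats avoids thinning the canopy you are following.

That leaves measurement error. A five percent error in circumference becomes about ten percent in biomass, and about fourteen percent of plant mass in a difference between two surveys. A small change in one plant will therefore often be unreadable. Averaging over 150 plants helps only if their errors are independent, so is there anything that could thicken them all in the same year? The mussel farm could. Its larvae may settle in the canopy, heavily in some summers and hardly at all in others. Mussels inside the tape would count as seaweed, and neither a calibration on cleaned plants nor a repeat measurement would expose the false gain. Removing them is risky too, because their byssus threads tie shoots together, and pulling those apart could tear away real biomass.

As drafted, then, the survey might track mussel settlement as much as growth. Before signing, replace maximum circumference with circumference at a fixed height 2 to 3 cm above the holdfast, where the shoots already form a bundle. Keep length, leave tangled canopies intact, and calibrate the new measurements on your 200 outside plants, taped before harvest. Note fouling at every survey. I would accept more scatter per plant for that protection, and report annual changes from quadrat totals.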